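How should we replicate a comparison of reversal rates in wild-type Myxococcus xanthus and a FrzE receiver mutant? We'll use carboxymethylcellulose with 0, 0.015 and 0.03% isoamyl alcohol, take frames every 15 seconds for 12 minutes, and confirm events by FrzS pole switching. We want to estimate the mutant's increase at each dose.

Jerky pilus-driven motion can inflate counts, but your FrzS criterion excludes it. Counting switches in a strain without an inhibitor also raises the question of whether there will be an increase to estimate. Under strong stimulation such mutants can nearly stop switching, probably from excess signal. For this mutant on this surface, however, that takes more than about 0.075% alcohol. Your highest dose is less than half of that, in the range where it reverses more than wild type.

Ordinary replication will do. Start with independent cultures on three or four days, running both strains at all three doses each day in shuffled order. Divide verified reversals by tracked time, and report the difference at each dose with a confidence interval, treating cultures as the replicates.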